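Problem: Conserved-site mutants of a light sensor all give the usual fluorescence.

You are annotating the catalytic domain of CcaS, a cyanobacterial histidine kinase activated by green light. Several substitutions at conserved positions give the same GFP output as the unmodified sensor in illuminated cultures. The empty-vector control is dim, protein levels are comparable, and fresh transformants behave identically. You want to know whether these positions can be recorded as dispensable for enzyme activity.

Possible cause: The promoter may reach full output with only part of the normal kinase activity. Healthy and weakened sensors then look alike, however many transformants or blots you examine.

Remedy: Test autophosphorylation before annotating.

1. Purify the variants, the parent and a negative control with alanine at the phosphoaccepting histidine.
2. Under activating light, find the interval in which the parent incorporates label from [γ-32P]ATP linearly. Later samples can conceal slow variants.
3. Assay equal protein amounts over that interval at least three times, using SDS-PAGE, autoradiography and Coomassie staining.
4. Subtract background, normalize to protein, and express each labeling rate as a fraction of the parent's.
5. Record "important, masked in vivo" when the whole confidence interval falls below your cutoff. Half is an arbitrary but workable choice if it lies outside the variation among parent preparations.

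If a variant that works in cells shows no labeling, check protein quality and assay sensitivity. If purification is impossible, record "sufficient for reporter control; kinase contribution undetermined."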